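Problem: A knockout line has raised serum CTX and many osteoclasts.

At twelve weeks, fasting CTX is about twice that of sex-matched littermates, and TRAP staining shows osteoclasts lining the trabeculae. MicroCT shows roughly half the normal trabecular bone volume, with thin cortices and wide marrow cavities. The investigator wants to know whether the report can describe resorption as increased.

Most people would first read the CTX alongside the histology and conclude that resorption is up. That is the right reading here.

CTX becomes misleading in mice with dense, osteoclast-rich bones, where an enlarged surface probably carries enough poorly working cells to raise the marker. Those animals need a direct resorption assay. These knockouts have lost bone, so there is no accumulation for failed resorption to explain. The scan, sections and serum all agree.

Proceed with the standard analysis. Confirm that both groups were bled at a similar time of day, then compare CTX between genotypes with the mouse as the unit and give a confidence interval. Report osteoclast number and surface per bone surface together with the microCT measurements. Describe the phenotype as low bone mass with increased overall resorption.

Add calcein double labeling if you also want to know whether formation has changed. Spleen cultures are unnecessary for this conclusion, although a claim that each individual osteoclast is more active would need its own measurement.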